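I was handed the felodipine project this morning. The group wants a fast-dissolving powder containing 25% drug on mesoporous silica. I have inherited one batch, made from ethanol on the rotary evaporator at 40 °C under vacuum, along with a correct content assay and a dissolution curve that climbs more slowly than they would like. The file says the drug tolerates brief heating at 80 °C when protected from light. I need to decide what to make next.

Most people would screen solvents or cut the drug content first. Both leave the evaporation temperature untouched, and that can matter more than the solvent. A cool solution probably saturates early, letting drug crystallize before it is adsorbed. That reasoning comes from fenofibrate on one silica, so I must check it for felodipine.

I will keep ethanol and 25%, vent the evaporator, and rotate at about 50 rpm while the solvent boils at atmospheric pressure, near 78 °C. Simply warming the bath under vacuum would fail, since pressure fixes the boiling temperature. When the liquid has gone, I will dry below 10 mbar for 30 minutes, then check residual ethanol and degradation.

Next I will follow hot and cool batches through two hours of non-sink dissolution and calculate f2 = 50 log10[100/√(1 + D)], with D the mean squared difference in percent released. Anything under 50 means they differ. Fresh and stored samples need both calorimetry and X-ray diffraction, as calorimetry can miss traces. I will lower the loading only if crystals or slow release persist.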